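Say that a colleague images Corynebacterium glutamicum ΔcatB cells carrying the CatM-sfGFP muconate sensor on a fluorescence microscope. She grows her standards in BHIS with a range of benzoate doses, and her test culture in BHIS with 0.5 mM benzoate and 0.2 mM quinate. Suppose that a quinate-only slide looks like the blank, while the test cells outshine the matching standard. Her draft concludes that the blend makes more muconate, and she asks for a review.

The images would show that the cells are brighter, but they would not establish that the cells make more muconate. In this strain and medium, quinate at 0.1 mM already increases the sensor's response to benzoate. That happens in the culture, whichever instrument reads it. Her dark quinate slide is what we should expect, and it cannot reveal an effect that takes both compounds to appear.

She should grow untreated, benzoate-only, quinate-only and blended cultures side by side in replicate, and image them at one exposure with no saturated pixels. Using mean intensity per cell, she should subtract the quinate value from the blend value, then divide by the benzoate value minus the untreated value. A ratio above 1, beyond the scatter between cultures, measures how far her standards underpredict the response.

If she wants a readout free of this enhancement, she should delete qsuB. If the gene has to stay, she should first try standards containing 0.2 mM quinate. To settle the claim in her draft, she should measure muconate from both feeds by HPLC.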